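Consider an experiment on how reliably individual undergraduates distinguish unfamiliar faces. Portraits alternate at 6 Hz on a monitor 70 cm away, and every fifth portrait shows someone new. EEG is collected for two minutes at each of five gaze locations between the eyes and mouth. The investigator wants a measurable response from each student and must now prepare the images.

Make each face at least 6.7° tall, which is about 8.2 cm at this distance. Individual detection improves little beyond that size, and roughly two thirds of young adults should reach significance at all five locations.

Miniature portraits seem attractive because every feature falls near the fovea. However, reducing height to 3° weakens the identity response until only about one student in seven passes everywhere, without evidently removing fixation differences.

When time permits a single location, fixate just below the nasion. Its superiority remains uncertain, so test other locations whenever a student misses significance.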